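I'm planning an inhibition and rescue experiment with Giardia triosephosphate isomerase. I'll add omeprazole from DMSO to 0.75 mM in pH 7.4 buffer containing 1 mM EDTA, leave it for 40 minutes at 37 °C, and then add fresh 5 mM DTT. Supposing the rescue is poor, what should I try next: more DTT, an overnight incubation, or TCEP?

All three options assume the same bond, and that assumption comes from a setting unlike yours. When a compound reacts without its normal activating step, the product may belong to a different chemical class, and pushing harder on the original reversal won't necessarily help. Omeprazole owes its reputation for disulfide formation to gastric acid. Yours goes straight into neutral buffer, so you could use up your enzyme optimising the cleavage of a bond that isn't there.

In this system, expect DTT to hold activity where it is, with no return of free thiols. The cysteine adducts resist reduction, probably because they are thioethers at benzimidazole carbon 2, which TCEP shouldn't cleave either.

Change the drug's history next. Compare unacidified and acid-activated omeprazole at the same final pH, measuring activity and thiols before and after 15 minutes with 5 mM DTT. Desalt before counting thiols. The acid-activated arm should form reducible disulfides, although that comparison still needs making on this enzyme. Also reduce some of the unacidified sample under denaturing conditions. Thiols that reappear would suggest a buried disulfide, while a continuing deficit would support a bond that reduction cannot break.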